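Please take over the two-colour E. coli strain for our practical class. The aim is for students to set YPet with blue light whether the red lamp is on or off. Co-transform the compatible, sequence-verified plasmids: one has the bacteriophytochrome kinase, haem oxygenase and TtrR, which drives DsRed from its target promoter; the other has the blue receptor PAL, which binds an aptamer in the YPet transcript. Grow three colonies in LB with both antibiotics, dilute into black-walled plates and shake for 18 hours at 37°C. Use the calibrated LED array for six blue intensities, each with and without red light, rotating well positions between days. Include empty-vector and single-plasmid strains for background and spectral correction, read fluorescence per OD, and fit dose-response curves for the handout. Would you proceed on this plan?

Let's follow one cell through its eighteen hours under the array. It makes PAL, which takes up the cell's own flavin, and the bacteriophytochrome, which gets biliverdin from the haem oxygenase. When red light arrives, the phytochrome switches, but PAL has essentially no absorption there. Could the signal cross further downstream? The kinase controls phosphorylation of TtrR, which acts on DNA, whereas PAL binds an RNA aptamer. With no shared regulator, we have no obvious route from the red lamp to YPet.

Blue light is less selective, because bacteriophytochromes also absorb in the violet and blue, so DsRed may shift at our higher intensities. That would matter if we promised two fully independent channels. We only need YPet to follow blue light under either red condition, and the paired curves test exactly that.

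The cell could still feel red light indirectly, since making DsRed takes ribosomes away from YPet. Immature DsRed can also emit some green fluorescence. However, the single-plasmid strains let us estimate spectral spillover, and any substantial competition for resources would appear as a gap between the corrected curves. Neither calls for a redesign.

As the culture becomes dense, our cell receives less light and oxygen, then stops growing. Shaking and the long incubation help both reporters mature, and the endpoint reflects accumulated protein, which suits a class following the same schedule. On the trip to the reader, PAL starts relaxing and room light may reach it, but a few minutes can barely alter a stable protein pool built up overnight. Strong blue light could bleach some YPet or slow growth, although we will have OD readings and the curves will describe the response students actually get.

I would proceed as planned. I am fairly confident that red light poses little risk to blue control of YPet, because the two systems act through separate machinery and the planned comparisons would expose any indirect coupling large enough to matter in class.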